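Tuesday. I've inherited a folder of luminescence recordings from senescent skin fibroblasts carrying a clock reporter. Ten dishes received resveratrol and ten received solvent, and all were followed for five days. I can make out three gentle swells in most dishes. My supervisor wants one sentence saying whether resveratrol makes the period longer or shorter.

Traces like these arise when cells oscillate weakly or drift out of step, and their summed signal can change shape between cycles. Different landmarks could therefore give me opposite answers, both significant. I'll get five periods per dish over the same hours, using a damped cosine fit and the average gaps between peaks, troughs, ascending mean-crossings, and descending mean-crossings. Each gets its own Bonferroni-corrected treatment comparison, because pooling would bury contradictions. If the signs agree, my sentence gives the direction and range. If significant effects clash, it says the direction remains unresolved.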